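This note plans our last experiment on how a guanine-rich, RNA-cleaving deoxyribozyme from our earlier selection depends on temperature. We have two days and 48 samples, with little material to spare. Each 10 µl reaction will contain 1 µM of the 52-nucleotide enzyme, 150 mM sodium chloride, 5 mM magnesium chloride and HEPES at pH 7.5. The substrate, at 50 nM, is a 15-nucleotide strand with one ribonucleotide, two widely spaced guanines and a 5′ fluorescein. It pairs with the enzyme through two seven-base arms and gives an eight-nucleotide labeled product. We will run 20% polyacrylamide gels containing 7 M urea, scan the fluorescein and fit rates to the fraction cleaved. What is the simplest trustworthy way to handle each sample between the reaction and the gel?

My starting point is to stop each reaction in formamide and EDTA and load it directly, since precipitation could lose the short product preferentially.

Would that really stop cleavage? Each sample holds 10 µl × 5 mM = 50 nmol of magnesium, and 20 µl of 25 mM EDTA supplies 500 nmol. Any activity supported by sodium alone should end when the arms melt, and the formamide will be 95% × 20/30, or about 63%.

The guanine-rich enzyme might keep a quadruplex fold even in urea, but it is unlabeled, so that matters only if it holds on to the labeled strand. Seven-base arms should not survive formamide and a warm urea gel, and a substrate with two separated guanines is unlikely to join a quadruplex. I therefore see no need for a competitor strand or prolonged heating, which could itself nick the ribonucleotide. Separation also removes any quenching of fluorescein by the enzyme's guanines.

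That leaves the tracking dyes in ordinary loading buffer. On a 20% denaturing gel, bromophenol blue runs at about the position of an eight-nucleotide strand, which is the size of my product. Fluorescein will shift the product somewhat, so overlap is not certain, but the dye absorbs fluorescein's emission and could dim that band while sparing the substrate. I would then underestimate the fraction cleaved, with little material left to repeat anything. Leaving the dye out costs nothing, because formamide already makes the sample sink.

So I will stop each reaction with 20 µl of dye-free 95% formamide containing 25 mM EDTA, keep it cold and dark, and load equal portions directly onto a pre-run, warm gel. Tracking dye will go only in a spare outer lane. I expect two clean bands and am quite confident that their ratio will reflect the cleavage at the moment of stopping.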